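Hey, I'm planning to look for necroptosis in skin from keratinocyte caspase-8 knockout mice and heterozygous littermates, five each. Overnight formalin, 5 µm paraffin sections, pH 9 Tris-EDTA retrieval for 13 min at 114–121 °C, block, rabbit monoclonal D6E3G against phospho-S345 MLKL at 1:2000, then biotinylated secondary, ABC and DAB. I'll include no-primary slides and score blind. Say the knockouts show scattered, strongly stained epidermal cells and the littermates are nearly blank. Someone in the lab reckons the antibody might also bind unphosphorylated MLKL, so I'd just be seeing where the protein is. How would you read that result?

Let's start with what each explanation predicts. Without caspase-8, keratinocytes lose a brake on RIPK3, which phosphorylates mouse MLKL at S345. Cells reach that stage at different times and are then lost, so we expect scattered, strongly positive cells. Heterozygotes retain enough caspase-8 to stay nearly blank.

Now suppose the antibody also sees unphosphorylated MLKL. The blank littermates don't fully dismiss that, because inflamed skin can make more MLKL through interferon signalling. But to explain our result, cross-reactivity would have to give strong staining in isolated cells while leaving their neighbours, bathed in the same cytokines, unstained. We would expect induced protein to give broader patches or bands. D6E3G is also an established phospho-specific monoclonal, used here at high dilution. Weak binding to the unmodified protein might add a haze, but it is unlikely to produce this pattern.

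We should also consider the detection chemistry, since inflamed skin contains peroxidase-rich leukocytes and ABC can pick up endogenous biotin. Either would show on our no-primary knockout slides. If those are clean and the positive cells are keratinocytes within the epidermis, rather than surface crust, that concern falls away.

So we would read this as MLKL phosphorylation in scattered knockout keratinocytes, which is good evidence that the necroptotic pathway is active there. The stain doesn't prove that every positive cell goes on to rupture, but your colleague's explanation is much the less likely one, and the plan can go ahead as it stands. If we want to settle the point directly, lambda phosphatase treatment of an adjacent section should erase the signal while a buffer-only section keeps it.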